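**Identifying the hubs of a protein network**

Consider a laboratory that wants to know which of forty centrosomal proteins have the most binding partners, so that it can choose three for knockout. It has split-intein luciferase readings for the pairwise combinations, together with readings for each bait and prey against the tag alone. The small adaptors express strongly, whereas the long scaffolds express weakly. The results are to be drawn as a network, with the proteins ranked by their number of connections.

The natural first move is to divide each pair's reading, S, by the product of its tag-only readings, B × P, and draw a connection wherever the quotient passes a threshold. This can manufacture hubs. When background grows less than proportionally with B × P, quotients are inflated for weakly expressed proteins. A scarce scaffold carries that advantage into every one of its pairings, so the error accumulates in its partner count. Raw readings favor the abundant adaptors instead.

Reliable counts therefore begin with a measured background relationship.

1. Select several dozen pairs with no expected association, distributed over the network's entire span of B × P. Because centrosomal proteins often bind one another, match them with proteins of unrelated function.
2. Assay these reference pairs together with the candidates, known interactions and tag-only controls. If the original experiment lacked them, repeat it with them included.
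3. Fit **log S = α + β·log(B × P)** to the reference pairs only, keeping some back for validation. In a densely connected network, a fit to the candidates would count real binding as background.
4. Assign each candidate its vertical distance from the line, **d = log S − α − β·log(B × P)**.
5. Confirm that d forms a tight horizontal band for the validation pairs, and note any candidates lying beyond the reference range.
6. Draw a connection where d exceeds the reference pairs' 95th percentile, then count each protein's connections.

At this threshold, a protein tested against forty non-partners collects about two false connections by chance, so small differences in count should not decide a knockout. Counts also omit real interactions that the chosen tag orientation cannot detect.

Experience with this calibration across assay systems is still limited. Before committing to three genes, compare how many known interactions the raw, divided and fitted scores recover at the same specificity, and see whether the leading hubs survive a stricter threshold.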